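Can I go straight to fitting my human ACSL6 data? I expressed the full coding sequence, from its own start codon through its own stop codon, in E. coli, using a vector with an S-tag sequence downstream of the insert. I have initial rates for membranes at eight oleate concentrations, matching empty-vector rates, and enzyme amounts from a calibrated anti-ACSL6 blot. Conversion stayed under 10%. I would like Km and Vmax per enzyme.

Yes. The time to worry is when extra residues are fused to the C-terminus, which can cut ACSL6 activity about tenfold relative to N-terminal tagging while leaving respectable curves. Reports on that are mixed, so anyone using such a fusion should check it against untagged enzyme.

Your insert keeps its stop codon, so translation ends before the S-tag and the C-terminus is native. Subtract the empty-vector rates, divide by the ACSL6 amount, and fit v = Vmax[S] / (Km + [S]). You need no new construct or correction.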